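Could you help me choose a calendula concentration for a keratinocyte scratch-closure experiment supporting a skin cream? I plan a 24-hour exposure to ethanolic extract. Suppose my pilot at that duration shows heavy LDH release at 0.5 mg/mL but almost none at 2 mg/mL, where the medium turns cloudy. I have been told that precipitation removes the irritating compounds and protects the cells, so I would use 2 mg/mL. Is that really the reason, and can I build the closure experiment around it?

Protection by precipitation is only a possibility. The extract might instead suppress the assay and conceal damage that would distort scratch closure.

Run 24-hour twofold dilutions extending well below 0.5 mg/mL, with constant ethanol and vehicle and lysis controls. Estimate precipitation from cell-free absorbance at 370 nm before and after spinning. Separately, mix each dilution with a fixed amount of lysate, and switch to dye exclusion if LDH activity drops relative to vehicle.

Drop 2 mg/mL. Run your scratches at tested concentrations below the lowest one exceeding 10% release, and measure leakage in those wells too.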